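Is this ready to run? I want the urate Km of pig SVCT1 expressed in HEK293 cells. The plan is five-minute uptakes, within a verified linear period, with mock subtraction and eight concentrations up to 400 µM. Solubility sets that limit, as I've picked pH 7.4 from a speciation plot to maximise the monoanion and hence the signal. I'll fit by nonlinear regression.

Best answer: People will ask whether these are initial rates, but your linear period settles that.

The weak spot is "and hence the signal". You've inferred biological activity from solution chemistry, then accepted a narrow range to protect it. Uptake needn't follow the bulk abundance of the species you favour, so the sacrifice may buy nothing.

If the pig Km is millimolar, stopping at 400 µM gives an almost straight line, and the fit won't separate Km from Vmax.

With human and mouse SVCT1, five-minute urate uptake holds up at about 100% at pH 10, despite roughly half being dianion. The data are sparse and the cause is unknown, so treat this as a lead for pig.

Add a preliminary plate comparing 10 µM labelled urate at pH 7.4 and at pH 10 (20 mM CAPS), with equal sodium and separate mock subtraction. If they differ much, stay neutral and report clearance. If they agree, and the alkaline cells remain intact with linear uptake, move the whole series to pH 10, extend it to 1.5 mM, and state that pH beside your Km.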